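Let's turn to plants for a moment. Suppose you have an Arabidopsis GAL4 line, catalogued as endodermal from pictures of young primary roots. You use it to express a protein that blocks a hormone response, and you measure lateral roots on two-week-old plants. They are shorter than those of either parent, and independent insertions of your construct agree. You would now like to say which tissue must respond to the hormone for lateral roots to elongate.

You are tempted to say the endodermis. But those catalogue pictures show a different root at a different age, and the pattern may not carry over. Your independent insertions cannot help, because one driver controls them all.

So cross in a UAS nuclear reporter, grow the plants for two weeks under your assay conditions, and image lateral roots through their full depth. Stain the cell walls and assign each cell to a layer by position before you look at the reporter.

Now count. For each layer, divide its labeled nuclei by all its nuclei. That gives you coverage. Then divide labeled endodermal nuclei by all labeled nuclei. That gives you specificity, which can be poor even when endodermal coverage is perfect.

What if much of the cortex lights up too? Then you write that the response is required in driver-expressing cells, including endodermis and part of the cortex. Either or both could matter. To single out the endodermis, show that the roots stay short with a driver you have verified spares the cortex.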